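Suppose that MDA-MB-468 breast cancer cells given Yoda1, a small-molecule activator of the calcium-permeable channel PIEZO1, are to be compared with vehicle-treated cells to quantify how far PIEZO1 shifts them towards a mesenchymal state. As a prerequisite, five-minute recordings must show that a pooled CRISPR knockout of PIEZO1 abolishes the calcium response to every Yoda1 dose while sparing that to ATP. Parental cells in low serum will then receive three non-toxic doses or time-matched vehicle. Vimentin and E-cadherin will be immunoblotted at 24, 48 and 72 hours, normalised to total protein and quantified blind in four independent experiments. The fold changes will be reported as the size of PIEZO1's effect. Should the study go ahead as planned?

A change in vimentin or E-cadherin band intensity will show what one to three days of Yoda1 does to these cells. Calling that change PIEZO1's effect requires the drug to act only through the channel over that period, and the evidence offered is a five-minute calcium recording.

If the knockout loses its Yoda1 response but retains its ATP response, I can conclude that the immediate calcium signal needs PIEZO1 and that the cells can still signal through calcium. However, any action of Yoda1 that does not raise calcium, or that takes hours to develop, would be invisible in that test. Yoda1 is a hydrophobic compound typically used at micromolar concentrations, so prolonged exposure could affect other proteins or induce stress responses that alter these markers. The prerequisite could therefore pass perfectly while knockout cells still showed the same changes on a blot. Three doses cannot settle this, because off-target effects also increase with dose, and they need not be toxic.

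Other explanations trouble me less. Low serum and time in culture can shift both markers, but time-matched vehicle cells share those conditions. Selective killing could change the population being blotted, though non-toxic doses make that unlikely. Loading differences and reader bias are adequately handled by total protein normalisation and blinding. Four independent experiments will show how reproducible the change is, although an off-target effect would reproduce just as well.

The study should not go ahead unchanged. I cannot say how much of the response will be independent of PIEZO1, but I am sure this design could not distinguish it. Run the existing knockout pool alongside the parental cells through the same doses, vehicle and time points, and confirm that the pool remains deficient at the passages used. Then report PIEZO1's contribution as the parental fold change divided by the knockout fold change, each calculated against its own vehicle.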